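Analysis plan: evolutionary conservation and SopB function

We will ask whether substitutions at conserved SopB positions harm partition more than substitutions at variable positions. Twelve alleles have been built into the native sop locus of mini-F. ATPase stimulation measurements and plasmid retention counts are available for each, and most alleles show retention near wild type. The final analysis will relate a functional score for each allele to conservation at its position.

Native-locus scores could flatten this relationship, because expression beside the centromere can mask defects even from a constitutive promoter. We will therefore also express each operon from a separate low-copy vector, tuned for full wild-type stabilization of a sopC plasmid without partition or killing genes. Selecting only that vector, we will calculate L = 1 − (Fₙ/F₀)^(1/n) from carrier fractions F across n generations. The score will be L(mutant)/L(wild type), with empty vector defining the ceiling. Slight differences may become hundreds-fold, but supporting evidence is narrow, so both layouts will be reported.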